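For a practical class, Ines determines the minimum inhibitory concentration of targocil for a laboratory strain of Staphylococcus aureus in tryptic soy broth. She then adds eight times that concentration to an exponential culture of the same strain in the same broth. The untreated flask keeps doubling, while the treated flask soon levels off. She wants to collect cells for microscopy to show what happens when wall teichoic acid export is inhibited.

**When is broth potency a poor guide to targocil activity?**

It can mislead for non-multiplying cells in serum, where teichoic acid may accumulate despite high doses. That setting requires comparing inhibitors of different steps and measuring the polymer.

**Does that concern apply to Ines?**

It does not. She treats dividing cells in the medium where she established potency, so growth arrest shows that the drug is acting.

**What should she do next?**

She should sample both flasks at the same time, prepare them identically, and compare their appearance as planned.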